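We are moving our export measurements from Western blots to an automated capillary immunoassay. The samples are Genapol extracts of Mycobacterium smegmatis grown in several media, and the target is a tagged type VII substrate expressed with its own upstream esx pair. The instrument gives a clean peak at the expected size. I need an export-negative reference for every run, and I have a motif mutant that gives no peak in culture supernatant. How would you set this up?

Build a reference lacking the plasmid's two esx genes, with the promoter, substrate ribosome-binding site and tagged coding region unchanged. Whatever the detector, a motif mutant can disappear from supernatant yet remain fully extractable, whereas losing the pair can clear both fractions.

This has not been widely tested, so qualify the reference in each medium. Measure whole cells, supernatant, extract and extracted pellet beside the parent, including lysis and native surface markers. Require a clear cellular peak with none in supernatant or extract. Your existing mutant qualifies only by passing that same test.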